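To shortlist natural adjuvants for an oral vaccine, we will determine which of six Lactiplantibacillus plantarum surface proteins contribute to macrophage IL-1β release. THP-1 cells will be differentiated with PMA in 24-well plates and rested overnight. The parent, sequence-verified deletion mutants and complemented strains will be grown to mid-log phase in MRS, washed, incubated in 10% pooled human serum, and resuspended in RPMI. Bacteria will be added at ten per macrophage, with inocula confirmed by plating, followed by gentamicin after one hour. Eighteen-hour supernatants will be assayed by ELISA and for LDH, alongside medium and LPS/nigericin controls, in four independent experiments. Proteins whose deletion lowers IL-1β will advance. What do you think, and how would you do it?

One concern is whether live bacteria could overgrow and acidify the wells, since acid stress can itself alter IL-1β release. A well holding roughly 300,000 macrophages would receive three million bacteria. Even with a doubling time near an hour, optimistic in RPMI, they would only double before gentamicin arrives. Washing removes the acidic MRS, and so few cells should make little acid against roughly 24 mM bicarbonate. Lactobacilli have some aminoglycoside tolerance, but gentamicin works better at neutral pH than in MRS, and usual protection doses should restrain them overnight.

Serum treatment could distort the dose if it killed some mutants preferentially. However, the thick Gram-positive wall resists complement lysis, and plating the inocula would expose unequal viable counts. Those counts describe what enters the well, however. How many bacteria enter the macrophages? Removing a surface protein can change adhesion, clumping, or the deposition of antibody and complement, so a single serum pool may promote uptake unequally. With gentamicin added after one hour, that early difference sets the live intracellular dose for the rest of the experiment.

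To the extent that ingested bacteria drive IL-1β, the error can run either way. Reduced uptake would mimic the loss of a stimulatory protein, while increased uptake could cancel a real deficit and remove a good adjuvant from the list. Four experiments would reproduce the bias, and complementation would reverse both effects together. Bacteria can also signal from outside the cell, and opsonins can alter signalling themselves, so an uptake difference alone would not prove the explanation.

The screen should therefore include uptake measurements for all strains, with and without serum. After about an hour of gentamicin, wash and gently lyse parallel wells, count colonies, and read the eighteen-hour IL-1β beside those loads. For any mutant ingested differently from the parent, adjust the inoculum until the loads match. Advance proteins whose deletion lowers release at comparable intracellular load and whose complementation restores it.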